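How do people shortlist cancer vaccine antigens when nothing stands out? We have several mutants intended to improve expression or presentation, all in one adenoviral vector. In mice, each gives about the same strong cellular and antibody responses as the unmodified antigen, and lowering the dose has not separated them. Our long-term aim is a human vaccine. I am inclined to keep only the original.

Retest them with weaker delivery before eliminating any. Try an intramuscular prime and boost of 1.5 µg mRNA in lipid nanoparticles, adjusted so the original gives modest but clear responses. For mutations aimed at antigen-presenting cells, compare the vectors in human dendritic cells too. Adenovirus can flatten real differences, conceivably because a smaller dose reaches fewer cells without reducing what each makes. How often this happens is unknown, so let your own ratios and confidence intervals decide. Shortlist consistent winners that do no worse in your final vector, and remove mutants once a worthwhile gain is excluded.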